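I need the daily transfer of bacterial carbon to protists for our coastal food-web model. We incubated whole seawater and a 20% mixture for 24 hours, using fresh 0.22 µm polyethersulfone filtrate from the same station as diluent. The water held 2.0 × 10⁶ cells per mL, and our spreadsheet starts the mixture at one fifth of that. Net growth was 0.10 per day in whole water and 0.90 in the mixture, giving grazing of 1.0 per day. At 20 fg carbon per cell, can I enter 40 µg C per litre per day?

Enter about 20 µg C per litre per day as a provisional value, after correcting the mixture's starting count. Your spreadsheet assumes the diluent was empty, but such filtrate typically carries around a tenth of the original prokaryotes. Those cells have been credited to growth.

1. Rebuild the start as N₀ = N × [D + (1 − D) × f]. With whole-water abundance N, whole-water fraction D = 0.2 and a default passage fraction f = 0.12, you get 5.9 × 10⁵ cells per mL in place of 4.0 × 10⁵.

2. Recalculate the mixture's net growth. It becomes 0.90 − ln(1.48), or 0.51 per day. The whole-water rate is unchanged.

3. Divide the difference between the rates by 1 − D, because grazers were still diluted fivefold. Grazing is (0.51 − 0.10)/0.8, or about 0.51 per day, and intrinsic growth is about 0.61 per day.

4. Multiply grazing by your standing stock of 40 µg C per litre. Repeating the calculation for f = 0.09 and 0.15 gives roughly 25 and 16 µg C per litre per day. This spread covers passage alone, and the evidence behind it is narrow.

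5. Look for preserved samples. Measured time-zero counts should replace the estimate. Failing that, calculate f as the filtrate count over the whole-water count. Include dim cells when setting the cytometer threshold, and undo any subtraction of filtrate as a blank.

6. On future trips, measure f for every batch with the actual membrane and volume, count each mixture at the start, and incubate filtrate alone to check its growth.

In the model documentation, note that about a third of the mixture's initial cells came from the diluent. They are smaller than average and enriched in groups such as Pelagibacterales, so they may grow and be grazed differently, which this arithmetic cannot correct.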